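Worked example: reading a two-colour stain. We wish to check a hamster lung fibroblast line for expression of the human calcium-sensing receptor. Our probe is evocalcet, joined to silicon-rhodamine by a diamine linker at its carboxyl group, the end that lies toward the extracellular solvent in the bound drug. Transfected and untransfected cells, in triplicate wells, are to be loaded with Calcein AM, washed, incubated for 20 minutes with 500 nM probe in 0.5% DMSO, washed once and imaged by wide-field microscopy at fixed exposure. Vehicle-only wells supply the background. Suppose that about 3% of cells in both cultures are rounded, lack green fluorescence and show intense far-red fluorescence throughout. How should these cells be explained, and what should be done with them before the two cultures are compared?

Let's follow a cell through the stain. If healthy, it cleaves Calcein AM and retains the green product. If its membrane fails, in culture or during a wash, calcein escapes and the lipophilic probe floods in, sticking to internal membranes and proteins. One wash leaves it bright throughout.

Could the probe be doing the killing? Twenty minutes at 500 nM in 0.5% DMSO is mild, and 3% is ordinary background death. We can compare the rounded, calcein-negative fraction in the vehicle wells.

Could the bulky dye prevent receptor binding? It is attached at the solvent-facing end, so severe obstruction is unlikely, and altered affinity would not explain identical bright cells in an untransfected culture.

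We therefore read these as dead or membrane-damaged cells taking up probe nonspecifically. We exclude them from both cultures using the same calcein and morphology rule, rather than far-red brightness, and record the fraction removed. Then we compare background-subtracted far-red signal in the calcein-positive cells.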